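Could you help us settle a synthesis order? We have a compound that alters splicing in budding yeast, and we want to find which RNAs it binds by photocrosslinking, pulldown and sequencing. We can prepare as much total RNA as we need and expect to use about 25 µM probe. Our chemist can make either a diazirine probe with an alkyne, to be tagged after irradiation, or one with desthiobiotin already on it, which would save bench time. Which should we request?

Request the alkyne probe, together with a matched version that lacks your compound.

With Ribocil probes in purified E. coli RNA, preinstalled desthiobiotin can bring down substantial unrelated RNA, even though free ligand still competes away the target. Such a probe can also miss a target in sequencing. Crosslinking first and tagging afterwards gives two- to threefold better selectivity by RT-qPCR in that system. The gap is known for one tag-linker design at 10–100 µM, so for your compound in yeast RNA it is a risk to check. With no known target to guide you, false hits would be hard to recognize.

Here is the plan.

1. Refold 5–10 µg of RNA per sample. Add the probe to one sample and the ligand-free version to another, both at 25 µM, and include a DMSO sample.
2. Keep them dark at 37 °C for 30 minutes.
3. Irradiate at 365 nm for 15 minutes and precipitate with ethanol.
4. React for one hour at 37 °C with 0.1 mM desthiobiotin azide, 0.5 mM CuSO₄, 2.5 mM THPTA and 5 mM sodium ascorbate.
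5. Precipitate once more and capture on streptavidin.
6. Before making libraries, measure two transcripts unrelated to the compound's effect by RT-qPCR. A ligand-free signal near DMSO shows no sign of background on those RNAs. One that matches the probe, well above DMSO, shows capture that does not need your compound.
7. Sequence, and score enrichment against the ligand-free sample, since this route also leaves some background.

Keep both precipitations, because the benefit is established for the workflow as a whole. Handling can cost about half the material, which your RNA supply can easily cover. Order the alkyne pair and start with the full procedure.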